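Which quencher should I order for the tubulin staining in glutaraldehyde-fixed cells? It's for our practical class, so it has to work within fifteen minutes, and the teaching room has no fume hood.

Order glycine. It is cheap, stable and safe on an open bench. Its limitation is that it blocks leftover aldehydes but removes little of the autofluorescence that glutaraldehyde has already produced. Tubulin is usually bright enough for a class to see regardless.

1. Make 100 mM glycine in PBS (0.75 g per 100 mL), pH 7.4.
2. Rinse the fixed coverslips twice in PBS.
3. Quench for ten minutes at room temperature.
4. Rinse twice, then continue with permeabilisation and BSA blocking.

Ammonium chloride, 50 mM in PBS for ten minutes, is a good substitute if you already have it.

Sodium borohydride suppresses autofluorescence better, but it releases hydrogen and the solid is toxic and water-reactive, so keep it out of the teaching room. If you need it, treat the coverslips beforehand in a lab with a hood, using 1 mg/mL in PBS, freshly made, for two five-minute changes. Do the fixation there too, and store the washed coverslips in PBS at 4 °C for a few days.

Choose a red secondary if your microscopes allow, since the background is usually worst in green, and try one coverslip before the class alongside an unstained one.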